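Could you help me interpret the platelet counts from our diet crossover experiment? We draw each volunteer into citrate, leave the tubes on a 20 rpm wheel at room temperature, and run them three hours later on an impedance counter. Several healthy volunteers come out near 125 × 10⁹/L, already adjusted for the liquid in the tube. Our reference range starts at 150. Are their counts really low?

Most people would allow 10–20% for citrate, but three hours of rotation roughly doubles the loss through clumping. Expect about 30%, or around a third by impedance. Your fresh counts were therefore near 125 / 0.67, roughly 190, and probably normal.

Report 125 with that approximate estimate. Individuals vary and your counter may differ, so confirm with fresh, promptly counted blood. Use EDTA, which barely changes on a wheel, unless it clumps that volunteer's platelets. Magnesium sulfate keeps well upright, but rotated this long it also loses a quarter to a third.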